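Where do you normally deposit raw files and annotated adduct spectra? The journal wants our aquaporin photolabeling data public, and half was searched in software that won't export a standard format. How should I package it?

Use PRIDE, which gives you a ProteomeXchange accession and private reviewer access. The awkward software is no obstacle, because a partial submission accepts raw files with native search output. I'd put everything in one partial submission, after checking that the journal doesn't require a complete one.

Include all vendor raw files and controls, the searched peak lists, the FASTA with your exact aquaporin construct, and the search parameters. Add mzIdentML or mzTab for the half that exports, and native output plus CSV tables for the rest. A sample sheet, ideally in SDRF format, should link each file to its probe, competitor, UV treatment and replicate.

For the adducts, provide one table listing raw file, scan number, peptide, charge, mass error, score and modified residue, marking ambiguous localizations. Put annotated spectra in a PDF keyed to those scans, and include it in the paper's supplement too. A short README should give software versions, adduct formula and exact mass, allowed residues, neutral losses, FDR method and residue numbering, since tags often shift it.

If a complete submission is mandatory, search that half again in software that exports mzIdentML, such as Mascot or MS-GF+, and confirm that the assignments agree. MassIVE is an equally acceptable repository if your lab already uses it. Allow a week or so for processing, and test the reviewer login before sending it to the editor.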